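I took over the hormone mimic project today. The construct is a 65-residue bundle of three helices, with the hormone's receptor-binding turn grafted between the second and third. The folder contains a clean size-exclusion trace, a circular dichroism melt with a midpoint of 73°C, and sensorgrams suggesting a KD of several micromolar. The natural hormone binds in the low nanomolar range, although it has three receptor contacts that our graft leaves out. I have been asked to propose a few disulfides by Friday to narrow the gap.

A measured KD depends on how often the molecule is in its binding conformation. In the simplest picture, apparent KD = intrinsic KD / f, with f being that fraction. Nothing in this folder gives me f. The bundle could be almost entirely folded and still spend most of its time with helices two and three splayed.

My instinct is to put every cysteine near the turn, but that could cost me the best construct. Those helices are stiff, so a tie at their other ends could reset the turn's geometry. It could give more than a tenfold gain and beat the local ties, despite the high melting point.

First I need a fair target. I will mutate the three omitted contacts in the natural hormone and measure its KD. If our parent is already close to that, I should expect less from any crosslink.

Next I will scan the entire model for interhelical pairs with Cβ distances of about 3.5–4.5 Å and χ3 near ±90°, skipping receptor contacts and residues that shape the turn. My first pick will be a scaffold-only pair across the far ends of helices two and three. The others will be a junction pair and a pair from the turn to helix one.

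All three will go on the sensor with the parent, after I have ruled out disulfide-linked dimers. I will scout from 5 nM to 50 µM, then give each protein its own twofold series centered on its estimated KD, with enough dissociation time for a slow binder.

I will rank by KD and off-rate, and I will not dismiss a big jump in a clean monomer. Then I will compare the winner with my target and try for a complex structure. The mechanism is an inference from little evidence, so Friday's proposal will present the distant pair as a candidate that needs testing.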